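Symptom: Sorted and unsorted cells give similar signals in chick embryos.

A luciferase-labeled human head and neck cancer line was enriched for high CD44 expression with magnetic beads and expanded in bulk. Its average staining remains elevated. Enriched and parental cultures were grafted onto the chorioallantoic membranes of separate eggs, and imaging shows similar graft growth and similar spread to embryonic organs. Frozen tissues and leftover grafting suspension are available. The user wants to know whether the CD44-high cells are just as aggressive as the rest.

The usual response is to compare light output between groups and conclude that the cells behave alike, but luciferase reports every labeled cell. Bead enrichment carries over parental-like cells, which can persist despite elevated average staining and then produce almost all the growth and spread. Both groups may be glowing with the same population.

To resolve this, compare what was grafted with what grew.

1. Identify a heritable difference. CD44 staining is unsuitable because expression can change. Examine both cultures by DNA-content cytometry, sort any distinct peaks, profile their copy number separately, and establish which population was enriched. If no natural marker exists, consider repeating with barcoded, characterized clones.

2. Quantify the populations in the leftover suspension. For a ploidy marker, divide each G1 position by that of diploid human lymphocytes to obtain its DNA index. Gate out doublets, and distinguish a near-tetraploid G1 from parental G2/M by finding its own G2/M at double the signal. Disregard shifts within the peaks' coefficient of variation, about 2–4%.

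3. Process every graft and accessible secondary lesion unfixed. Reserve a frozen portion for DNA. Mince the rest in 0.1 M citric acid with 0.5% Tween-20, pass the nuclei through 50 µm mesh, and add DAPI.

4. Express each population as a fraction of human tumor nuclei, and compare each lesion with the suspension. This is the deciding step. Run ungrafted chick tissue to locate and exclude host nuclei. Where human nuclei are too scarce to count, record the composition as unknown.

5. Check descent with an independent marker, such as a population-specific amplification, because cells can gain or lose chromosomes.

Assign the signal only to populations you recover. If parental-like cells dominate, the matching images do not show that the enriched cells are equally aggressive. Their depletion also does not prove that they cannot grow alone or in another host. Test independent growth by purifying them, rechecking CD44, and grafting them separately.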